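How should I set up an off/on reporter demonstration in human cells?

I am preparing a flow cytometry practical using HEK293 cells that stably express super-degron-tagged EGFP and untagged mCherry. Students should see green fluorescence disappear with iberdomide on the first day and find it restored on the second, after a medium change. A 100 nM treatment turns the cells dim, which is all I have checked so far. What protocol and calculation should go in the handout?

Pick the concentration by how well the signal comes back as well as by how far it falls. You will probably need much less than 100 nM.

In mouse lines, that dose or more lets tagged EGFP rise for about 3 h after removal, only to slip back by 6 h. Washing again at 2 h does not help. Residual drug is a suspected cause, and more intensive washing remains untested. At about 10 nM, those cells lose the reporter almost as rapidly, yet regain some 70% of baseline in 3 h and still have about that much at 24 h.

Human cells can be ten to a hundred times more sensitive, so even 10 nM may be too much for yours. Rehearse the practical as follows.

1. Set up a series shifted downward, such as 0.03, 0.1, 0.3, 1, 3 and 10 nM, and treat for about 6 h. These are starting guesses, because the mouse dose window cannot be assumed to transfer.
2. Rinse cells from every dose and refeed without drug. Include vehicle wells given the same rinses, plus wells that stay in iberdomide.
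3. Collect cells before treatment, immediately after rinsing, and 3, 6 and 24 h later.
4. Gate on mCherry-positive events and use geometric means to compute (EGFP − background)/mCherry, taking background from EGFP-negative cells. Express each result as a fraction of the time-matched vehicle result.
5. Adopt the lowest concentration that gives a clear loss of green and whose 6 h and 24 h results stay around or above its 3 h result. If you see a rise and then a dip, go down in dose before adding washes, and do not fit a steadily rising curve to it.

Put that concentration in the handout, and tell students that recovery may be partial. Take the expected level from your rehearsal, since the figures above describe mouse cells.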